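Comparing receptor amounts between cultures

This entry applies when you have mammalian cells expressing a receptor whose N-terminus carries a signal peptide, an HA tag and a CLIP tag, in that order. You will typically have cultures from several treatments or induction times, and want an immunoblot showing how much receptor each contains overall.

1. Set up parental, uninduced and induced cultures, and one induced in the continuous presence of about 6 µM tunicamycin. These distinguish receptor from background and reveal which band is N-glycosylated.
2. Solubilize in 1% Triton X-100 and 0.5% deoxycholate with protease inhibitors. Heat cleared lysate in reducing sample buffer at 60–65 °C, since boiling can aggregate receptors, and run a 4–12% Bis-Tris gel.
3. **Detect with a CLIP-reactive anti-SNAP antiserum.** This matters most, because anti-HA can give a convincing signal on denatured samples while leaving the predominant, mature receptor undetected.
4. Label the bands on that blot. Both should be missing from parental cells, and the upper, mature one should yield to a lower one when tunicamycin blocks glycosylation. Check any co-expressed SNAP fusion separately, as it will also react.
5. Add the background-corrected mature and immature signals, then divide by the loading signal. Either band alone confuses processing with abundance.
6. Before substituting anti-HA, require matching patterns from both antibodies on the same samples. How widely the failure occurs across constructs and clones is unknown.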